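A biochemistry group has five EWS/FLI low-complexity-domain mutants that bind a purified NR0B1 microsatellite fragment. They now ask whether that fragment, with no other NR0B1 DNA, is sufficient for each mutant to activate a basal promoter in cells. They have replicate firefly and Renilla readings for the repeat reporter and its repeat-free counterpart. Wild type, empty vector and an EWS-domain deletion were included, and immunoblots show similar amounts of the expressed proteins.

The calculation follows from what produces the light. Firefly signal is approximately the product of transfection yield, the reporter's baseline activity and induction by the expressed protein. Renilla signal tracks transfection yield, so the ratio R = firefly/Renilla cancels that term.

With empty expression vector, there is no added activator, and R reflects the baseline. Dividing by it leaves fold induction, F = R_protein/R_empty. Each reporter needs its own empty-vector value because baselines can differ.

A protein that does nothing gives F = 1, so its contribution above baseline is F − 1. Scaling to the intact protein gives relative activity, (F_mutant − 1)/(F_wild-type − 1), which is zero for no induction and one for wild-type induction.

Nothing in this arithmetic cancels the DNA context. That matters when an isolated repeat is used to judge whether a mutant retains activity more generally. An EWS-domain mutant can be almost silent there, yet equal wild type on the native promoter and partly activate endogenous targets. That broader question requires screening with the native promoter as well.

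Here the group asks whether the fragment suffices with no other NR0B1 DNA. The isolated reporter is exactly that condition, and activity on a native promoter could not change the answer. The usual analysis applies:

1. Calculate R for every well and F for every protein on each reporter.

2. Confirm that wild type induces the repeat reporter, then calculate each mutant's relative activity.

3. Set the inactive range from replicate variation in the EWS-domain deletion.

4. For mutants above that range, check that induction falls on the repeat-free reporter.

5. Report the repeat as sufficient for mutants meeting both conditions, and as insufficient for detectable activation in this assay for those within the inactive range.

The existing measurements answer the question without further cloning.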